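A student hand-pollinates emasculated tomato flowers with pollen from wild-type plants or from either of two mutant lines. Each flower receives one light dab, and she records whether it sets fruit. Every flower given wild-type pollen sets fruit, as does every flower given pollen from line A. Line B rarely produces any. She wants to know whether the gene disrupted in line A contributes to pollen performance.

Reduce the pollen load until wild type occasionally fails, and compare the lines there.

**1. Why is the present comparison insufficient, given that it exposed line B?**

Even a light dab can deliver far more grains than fruit set requires, so mildly impaired pollen may succeed every time. Line B demonstrates only that a severe defect is visible.

**2. How should she choose and compare loads?**

She should lower wild-type grain numbers roughly threefold at a time until about 90–95% of flowers set fruit. That target is untested for her plants, so she should check that it is repeatable. She then tests all lines concurrently at that load and at triple it, counting grains because a shortfall could mimic a defect. After allowing extra time for late fruit, she compares proportions at each load across independent plants.

**3. What may she conclude?**

Poorer fruit set at both loads suggests a larger role, while a deficit confined to the lighter load suggests a smaller one. Her current data cannot establish that the gene is dispensable.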